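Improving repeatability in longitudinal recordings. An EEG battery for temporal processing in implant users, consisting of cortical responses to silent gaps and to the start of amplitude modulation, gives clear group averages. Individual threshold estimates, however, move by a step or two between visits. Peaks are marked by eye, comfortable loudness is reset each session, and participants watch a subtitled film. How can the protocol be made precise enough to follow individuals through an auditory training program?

Replace marking by eye with automatic scoring, and stop resetting the stimulus level. These are the likeliest avoidable sources of variation, although movement of one step is expected whenever a response lies near the noise floor.

Start with the existing recordings. Measure amplitude in a fixed N1-P2 window at a fixed frontocentral cluster, fit it against gap duration, and interpolate threshold at a fixed criterion, with bootstrap confidence intervals. Then compare odd and even trials. If they disagree as much as visits do, allowing for the halved trial count, measurement noise dominates. In that case, record to a fixed residual noise target and concentrate trials near threshold. Halving noise takes four times as many sweeps.

Fit modulation depth only if several depths give responses. In implant users, the change response often vanishes below full depth despite continued encoding, making thresholds inflated or indeterminate. If so, try the shallowest depth giving a 40 Hz steady-state response as an upper bound, and check its repeatability. Implant artifact mimics it, so sample fast enough to interpolate across each pulse, and confirm a 30 to 50 ms delay from phase across nearby modulation rates.

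If noise does not dominate, look to differences between sessions. Set comfortable level once and reuse it, recording loudness ratings as a check. Use direct stimulation or a saved research map with adaptive features off. Keep the film, but test at the same time of day, schedule breaks and repeat one large change as an alertness check.

Finally, run at least two baselines in about 20 people. An individual change must exceed 2.77 times the within-person standard deviation to beat retest variation at the 95% level. If that exceeds the expected training effect, average two visits per time point, try suprathreshold amplitude, or limit conclusions to trained versus control groups.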